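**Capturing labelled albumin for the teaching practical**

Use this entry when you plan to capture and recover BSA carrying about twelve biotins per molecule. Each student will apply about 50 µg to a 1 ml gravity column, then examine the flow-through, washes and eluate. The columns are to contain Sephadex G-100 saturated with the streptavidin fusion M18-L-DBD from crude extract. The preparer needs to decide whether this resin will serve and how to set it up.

The fusion resin is suitable. Resin choice becomes important when a sample approaches what the available bed can hold. In that situation, M18 amine-coupled to Affi-Gel 15 is better, binding about 1 mg of this albumin per ml against about 0.5 mg for the fusion resin, which carries less ligand. Here the load is 50 µg, about a tenth of the column's capacity. Extra capacity would go unused and would cost a separate purification and coupling.

1. Swell the Sephadex G-100 fully and equilibrate it in binding buffer. Allow 1 ml of settled gel per student, because the capacity figure refers to the swollen bed.

2. Clarify the M18-L-DBD extract. Debris would slow the flow and contaminate the fractions.

3. Apply enough extract to saturate the gel. The dextran-binding domain attaches to Sephadex directly, so this one step both purifies and immobilizes the ligand.

4. Wash until extract protein no longer emerges. Otherwise, students could mistake it for albumin that failed to bind.

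5. Confirm that the sample is the heavily labelled stock. Singly biotinylated proteins appear to be held too weakly by the fusion and belong on amine-coupled M18.

6. Set aside a little input, then apply the 50 µg portion slowly and collect the flow-through. The reserved input provides the reference for all later fractions.

7. Wash with binding buffer and keep the washes. Input minus the albumin in the flow-through and washes gives the amount captured.

8. Elute with buffer containing free biotin and assay the eluate. Capture and recovery are separate quantities, and students should report both.

Prepare the class's 1 ml columns with M18-L-DBD Sephadex as planned.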